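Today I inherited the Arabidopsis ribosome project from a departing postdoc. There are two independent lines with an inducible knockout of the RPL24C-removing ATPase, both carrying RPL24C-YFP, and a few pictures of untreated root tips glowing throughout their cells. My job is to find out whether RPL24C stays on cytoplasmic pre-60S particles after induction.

That glow matters. RPL24C-YFP is already strongly cytosolic, and blocked release makes it dimmer there, unlike its yeast and human counterparts. I would be measuring free plus bound protein and could miss retention entirely.

I will use YFP-NOG1-1, which is normally nucleolar and should leave particles only after RPL24C. After checking its low baseline, I will score background-subtracted cytosolic gain on day three against identically imaged controls. Evidence is slim, so control variation sets my cutoff. Then I will confirm RPL24C, NOG1-1 and BUD20 enrichment in cytosolic 60S fractions by mass spectrometry.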